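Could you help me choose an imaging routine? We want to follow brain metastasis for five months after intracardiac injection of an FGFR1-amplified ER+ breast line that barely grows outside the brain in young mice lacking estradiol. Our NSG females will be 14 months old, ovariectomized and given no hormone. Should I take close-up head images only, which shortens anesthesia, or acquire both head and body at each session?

Leaving the body out relies on a result from one kind of animal to decide what can be ignored in another. A tumor's needs can depend on where it lives, so a site that stays quiet in the first host may fill in the second. Here the quiet trunk belongs to young mice. With head images alone, you could miss much of the disease, blame declining health on brain lesions or old age, and lose animals before your planned endpoint.

Take both views. For reasons still unresolved, aged hosts can sustain ER+ metastases outside the brain as well as inside it with no added estradiol, and removing the ovaries doesn't prevent this. With a line like yours, plan for extracranial growth in most or all mice, and refine that expectation in a pilot. Measure the two regions separately, looking for signals that climb above a tumor-free mouse's background. Write systemic burden into your humane endpoints, and examine organs ex vivo to establish which are involved.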